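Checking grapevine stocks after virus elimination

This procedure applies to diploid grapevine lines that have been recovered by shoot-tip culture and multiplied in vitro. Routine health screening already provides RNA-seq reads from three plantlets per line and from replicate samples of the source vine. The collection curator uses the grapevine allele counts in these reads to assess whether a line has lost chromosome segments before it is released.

1. Compare every plantlet individually with the source vine. Plantlets can be chimeric or carry different deletions, which merging would dilute.

2. Record all runs of adjacent genes with reduced or absent alleles, including unshared runs. A consensus filter can remove even a stock's predominant deletion.

3. Genotype these regions in DNA from dozens of plantlets, several tissues and source controls, and confirm copy number. Three RNA samples cannot establish prevalence or exclude silencing.

4. Require unanimous calls only for point markers, because these must identify every plant of the line.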